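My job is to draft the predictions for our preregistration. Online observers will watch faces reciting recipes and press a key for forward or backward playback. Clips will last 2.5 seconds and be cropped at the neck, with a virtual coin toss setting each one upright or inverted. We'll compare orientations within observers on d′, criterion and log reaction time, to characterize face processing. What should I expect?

Home computers vary in lag, but each person supplies both orientations on one machine.

I'm less easy about the coin toss. It makes an unmistakable "right or wrong" feature fluctuate alongside the faint "right or wrong" feature being judged. The easy distinction can then stand in for the hard one, and attention may be disrupted at every change.

So upright should attract more "forward" presses than inverted, and we could misread that as a built-in assumption about faces. The details can't be reasoned out, but for this task I'd expect upright faces to carry the bias, inverted ones to be nearly neutral and roughly 7% slower, and d′ to be about half a unit better upright.

Only the last looks dependable across designs. The other differences can come from interleaving, probably through orientation spilling into the response and the burden of switching. They aren't detectable with blocking, although the sparse evidence can't exclude small ones.

I'll propose replacing the coin toss with two single-orientation blocks, a break between them, and half the observers in each order. Clips will be matched, and direction will stay random and evenly split within blocks. For that design I'll predict higher upright d′, with little or no orientation difference in criterion or speed.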